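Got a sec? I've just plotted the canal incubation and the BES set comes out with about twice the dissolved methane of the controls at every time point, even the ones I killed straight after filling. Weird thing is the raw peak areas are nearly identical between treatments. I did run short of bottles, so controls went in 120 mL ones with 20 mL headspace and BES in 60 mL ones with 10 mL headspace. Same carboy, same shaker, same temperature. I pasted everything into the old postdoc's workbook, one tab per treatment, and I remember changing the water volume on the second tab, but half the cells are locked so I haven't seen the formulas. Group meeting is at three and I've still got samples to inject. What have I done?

You've almost certainly changed the water volume on the BES tab while leaving its headspace at 20 mL. The workbook then counts twice the headspace methane you really had and divides it by the correct 50 mL of water, nearly doubling the answer. Both bottle sizes have the same 5:1 ratio of water to headspace, so matching peak areas mean matching concentrations. The offset in the bottles killed at the start also points to the calculation. Your samples should be fine.

The quickest fix needs no unlocking. Save a copy of the workbook and paste the BES peak areas into the control tab, leaving its volumes at 100 mL water and 20 mL headspace. Because the ratio is the same, that gives the right concentrations, and the gap should vanish. Only amounts per bottle would need halving.

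When you have time, set the BES tab to 50 mL water and 10 mL headspace, then enter the same peak area in both tabs. If they still disagree, look for an old volume buried in a locked formula, then for a different calibration slope or dilution factor. If you can't get at those, rebuild it in a fresh sheet: add the headspace moles from the gas law to the dissolved moles from Henry's law, and divide by the water volume.

For three o'clock, replot from the control tab, or show the raw peak areas if time runs out. You can say that there's no apparent net BES effect so far and that you're correcting a volume conversion. If asked, ruling out methanogens would take separate evidence such as mcrA transcripts, since in lit, oxygenated water BES can also stimulate production, which could hide inhibition. Keep injecting exactly as before.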